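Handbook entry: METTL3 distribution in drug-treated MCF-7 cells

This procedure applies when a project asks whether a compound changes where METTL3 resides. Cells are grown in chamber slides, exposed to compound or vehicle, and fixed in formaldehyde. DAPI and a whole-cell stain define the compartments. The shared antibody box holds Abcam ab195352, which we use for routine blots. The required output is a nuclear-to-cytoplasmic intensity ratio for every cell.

1. **Stain with Proteintech 15073-1-AP.** This choice matters most. Our Abcam stock passes knockdown validation and detects both pools on denaturing blots, yet gives little cytoplasmic signal in immunofluorescence. It inflates ratios and can conceal relocalization, which no image processing will recover.

2. **Titrate on control and METTL3-depleted cells.** Select the dilution that best distinguishes them in both nucleus and cytoplasm, because nonspecific haze resembles cytoplasmic protein.

3. **Include a positive control.** Give cells 5 mM aspirin plus 3 mM nicotinamide for 24 hours, which can shift METTL3 into the cytoplasm of breast cancer cells. Knockdown alone cannot show whether a pool goes undetected.

4. **Fractionate sister cultures for every condition.** Blot whole-cell, nuclear and cytoplasmic lysates for METTL3, lamin B1 and tubulin. This measures distribution independently and checks fraction purity. The Abcam antibody is suitable here.

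5. **Express tagged METTL3 in depleted cells where feasible.** Use the same fixation and confirm that anti-tag and anti-METTL3 signals move together. The tag reveals the protein without relying on its native epitopes.

6. **Quantify after the positive control shows cytoplasmic staining.** For each cell, calculate (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background). Tabulate each compartment too, since a ratio hides which one changed.

7. **Compare images with blots.** The direction should match, although the numbers may differ. Suspect the antibody if clean cytoplasmic fractions gain METTL3 while staining stays flat, or if nuclei dim without cytoplasmic gain while total protein holds steady.

8. **Revalidate each lot and cell type.** The evidence for this antibody difference comes from a single laboratory, and it supplies no correction factor or proven fixation remedy.

9. **If only ab195352 is available, report distribution from the fraction blots.** An unstained cytoplasm with this reagent does not establish that the protein is absent.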